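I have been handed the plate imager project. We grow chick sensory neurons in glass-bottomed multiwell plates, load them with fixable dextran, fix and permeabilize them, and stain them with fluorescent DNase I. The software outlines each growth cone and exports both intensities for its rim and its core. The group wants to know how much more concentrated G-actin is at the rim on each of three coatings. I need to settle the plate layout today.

DNase I labels filament pointed ends and mitochondria as well as monomer, and of these only the monomer should wash out of an unfixed cell. Dividing the exported channels handles thickness but leaves that extra binding in. Automation will just give me a biased number more precisely. Could I block the probe with G-actin? No, that would suppress binding to monomers and ends alike.

So half my wells must go to sister cells extracted alive. I want about a dozen cones per group on every coating, repeated across cultures.

The ordinary wells get formaldehyde first and detergent afterward. The sisters get 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, matched to our medium's osmolarity with salts and sucrose. I wash those once and fix them. Everything then gets 5 µg/mL DNase I, identical imaging with autoexposure off, and background subtraction.

From the ordinary wells I take R = DNase I/dextran, masking pixels with negligible dextran, and E = R(rim)/R(core). For each region I also need f, the mean DNase I in extracted cones divided by the mean in ordinary cones. Dextran stays out of f because it washes away.

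I expect higher f in the core, where mitochondria bind probe and exclude dextran, so E will probably be too low. That expectation rests on little evidence, though, and higher f at the rim could mean false enrichment. I will also compute R × (1 − f), bootstrapping both groups. It is unvalidated and assumes that all monomer leaves while other sites stay, so plain E and f go beside it.

Finally, I will image fixed cells before and after permeabilization to rule out regional dextran loss, and check whether six minutes of 500 nM jasplakinolide flattens the gradient, as it should if turnover sustains it.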